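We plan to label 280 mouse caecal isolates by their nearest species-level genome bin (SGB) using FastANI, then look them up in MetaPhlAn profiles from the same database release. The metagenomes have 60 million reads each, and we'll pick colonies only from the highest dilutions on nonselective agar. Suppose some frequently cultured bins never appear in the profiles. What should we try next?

Shallow sequencing is the usual suspect, but organisms picked at the highest dilutions should be plentiful enough to see in 60 million reads.

I would look at how your two tables get their names. When separate methods classify something on different evidence, they can file it in different places, and whatever splits them for one specimen tends to split them for its relatives. FastANI compares whole genomes, whereas MetaPhlAn detects marker genes. Your missing organisms could be sitting in other rows while you write them off as rare.

Among human gut isolates, entire bins can disagree this way despite a matching database. For mice it is a suspicion, which you can test before joining the tables. Take a few genomes from every bin, including strong matches, and all that fail your identity cutoff. Simulate reads from each separately at tenfold coverage, and profile them exactly as you do the metagenomes.

If a bin's tested members all return the same alternative SGB, relabel the bin. If they split, profile every member. Give the cutoff failures whatever label MetaPhlAn supplies. Should an isolate go undetected even in its own reads, enter its abundance as unknown rather than zero.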